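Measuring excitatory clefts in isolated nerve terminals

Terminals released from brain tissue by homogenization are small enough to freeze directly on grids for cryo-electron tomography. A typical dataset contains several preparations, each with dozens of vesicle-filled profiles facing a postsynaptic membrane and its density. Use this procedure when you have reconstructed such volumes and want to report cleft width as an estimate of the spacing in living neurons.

1. Inspect the whole postsynaptic membrane first, and assign it as sealed, open or uncertain. Open patches can stay attached at about 1.3 times the intact distance while their density appears undisturbed, so averaging everything may inflate the answer.
2. Draw sealed and open examples from the same low-speed supernatant (800 g, 10 minutes). Sealed ones generally remain near native spacing and provide an identically handled control.
3. Apply one stated pair of landmarks, because switching from facing surfaces to bilayer centers adds 4–5 nm.
4. Present the classes individually. Their combined mean, roughly 32 + 8f nm, rises with the open proportion f.
5. Confirm the gap between classes across your own preparations. It is not widely replicated and may vary with the isolation protocol.
6. Test the sealed class against intact synapses before calling its width native. Should neither class match, investigate solutions, source tissue and analysis settings, which can shift both.
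7. Reserve open patches for purposes such as receptor averaging, which benefits from thin, uncrowded specimens.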